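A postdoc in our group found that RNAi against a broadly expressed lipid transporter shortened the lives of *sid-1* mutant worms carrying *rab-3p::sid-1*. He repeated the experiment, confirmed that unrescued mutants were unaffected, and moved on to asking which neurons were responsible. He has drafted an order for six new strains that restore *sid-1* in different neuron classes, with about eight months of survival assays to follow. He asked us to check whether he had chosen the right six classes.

Hold the order, because all six choices assume a neuronal requirement that has not been established. Expression from *rab-3* can spread to the intestine by about the fifth adult day, so the transporter may have been silenced there for much of the experiment. His unrescued control lacks the very construct that would cause this. If the gut is responsible, all six strains could come back negative, tempting him to infer redundancy among neurons.

Two smaller experiments should come first. He should feed RNAi against a fluorescent reporter carried in the original strain and quantify gut and neuronal signal in young, day 5 and day 10 adults, with vector, unrescued and autofluorescence controls. Reports of the spread involve few strains, so his own measurement counts most. He should also test survival after transporter knockdown in an intestine-only *nhx-2p::rde-1* rescue strain.

Confined silencing and normal survival after verified gut knockdown would justify the panel. Comparable shortening from the gut would call for independent evidence that neurons matter before he commits eight months.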